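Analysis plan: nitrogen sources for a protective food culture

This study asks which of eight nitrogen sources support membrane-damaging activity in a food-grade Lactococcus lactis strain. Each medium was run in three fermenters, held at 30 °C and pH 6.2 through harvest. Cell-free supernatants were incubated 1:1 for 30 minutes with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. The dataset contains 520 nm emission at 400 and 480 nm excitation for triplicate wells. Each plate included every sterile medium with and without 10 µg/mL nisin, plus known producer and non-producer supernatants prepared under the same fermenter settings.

The standard two-wavelength ratio will be the primary readout. That ratio can mislead in either direction when lactate-rich supernatants arrive at about pH 4 to 4.5, because they can dim the sensor and remove its excitation peaks despite the buffer. Those samples require neutralization and a check for the trough at 440 nm. Here the cultures were harvested at the assay pH, where lactate lacks the killing effect it has in acid. No adjustment or repeat measurement is needed, and the existing readings will be analysed as follows.

1. We will compute R = F400/F480 for each well.

2. We will review the controls on each plate. Nisin should give a clearly lower ratio than sterile medium, the known producer should show activity, and the non-producer should resemble sterile medium. Plates with failed controls will be repeated.

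3. We will convert each ratio using percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin). Both reference values will come from the matching medium on the same plate.

4. We will average the triplicate wells to obtain one value per fermenter. The fermenter is the experimental unit, so each nitrogen source will be reported with its three values, their mean and their standard deviation.

5. We will classify a nitrogen source as supporting activity if its mean is 50% intact or less. Sources that all give values near zero will be reported as tied at this dose, since the response cannot exceed full permeabilization.

6. We will confirm each qualifying source with fresh supernatant from a further run under the same settings.

A value above the threshold will be described as insufficient membrane damage to qualify against this sensor, at this dose and under these culture conditions. It will not be taken to exclude inhibitors that leave membranes intact, which would require a growth assay.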